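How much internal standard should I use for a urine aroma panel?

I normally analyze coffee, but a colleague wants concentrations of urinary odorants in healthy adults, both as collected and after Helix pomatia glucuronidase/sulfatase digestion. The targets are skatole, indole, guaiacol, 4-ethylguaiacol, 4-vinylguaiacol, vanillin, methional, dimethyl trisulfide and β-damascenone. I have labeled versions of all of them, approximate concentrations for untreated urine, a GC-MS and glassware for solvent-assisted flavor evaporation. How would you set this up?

Make two standard mixtures, and size the one for digests by how much each compound actually rises. Guessing from functional groups can leave you ten to thirty times short, because methional, dimethyl trisulfide and damascenone all climb despite having no obvious conjugation site.

1. Start with rough multipliers of 3 for skatole, 10 for methional and vanillin, 15 for dimethyl trisulfide, 25 for the substituted guaiacols, 30 for damascenone and 600 for indole and guaiacol.
2. Calculate each untreated spike as expected concentration × urine volume. For digests, also apply the multiplier. Methional at 0.5 µg/L would need 25 ng for 50 mL untreated and about 50 ng for 10 mL digested.
3. Take about 50 mL of fresh urine for direct analysis. Mix another 10 mL with 10 mL of acetate buffer and 0.2 mL of enzyme (at least 100,000 units/mL), and hold it at pH 5 and 37 °C for 15 hours.
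4. Spike the digest after incubation, since earlier addition may change the results for reactive compounds. Stir each spiked sample with dichloromethane for 30 minutes, then perform your flavor evaporation.
5. Calibrate analyte-to-standard ratios from 1:5 to 5:1. Pilot several individual urines and adjust toward 1:1. Some odorants differ nearly a hundredfold between people, so budget for reruns.
6. Recheck coelution in the digests, where trace peaks can be buried even with two-dimensional separation.
7. Investigate surprising increases with urine incubated without enzyme, enzyme in buffered water, and a digest containing azide to suppress bacteria. Aging and bacteria seem to contribute little, but that is only lightly tested.

Report the extra methional, trisulfide and damascenone as released or formed by treatment, since their precursors remain unidentified. The multipliers have thin support, particularly for damascenone and the substituted guaiacols. Trust your pilot over them, and determine them afresh for other enzymes, incubation conditions, diets or patient groups.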